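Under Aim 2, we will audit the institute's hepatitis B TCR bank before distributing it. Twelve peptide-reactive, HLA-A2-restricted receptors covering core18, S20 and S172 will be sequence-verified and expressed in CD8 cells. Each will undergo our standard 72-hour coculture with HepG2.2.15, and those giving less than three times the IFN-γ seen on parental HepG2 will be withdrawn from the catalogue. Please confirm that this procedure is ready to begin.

The audit applies one reference material to reagents that detect different things. A common pass mark is fair only if the reference supplies enough of each. Otherwise a gap in the standard gets recorded as a defect in the reagent.

HepG2.2.15 is a sound reference for core18 and S20, but it can leave functional S172 receptors unstimulated. With two groups passing, the audit would look healthy while removing the third entirely. Although only a couple of S172 TCRs support this concern, they do recognize S-transfected HeLa carrying HLA-A2. The cause is unsettled: envelope levels may be too low for receptors of modest avidity, and the host cell may also matter.

I would approve after one revision, which is that no receptor be withdrawn merely for missing this line. Specify at the outset a panel spanning antigen levels and unrelated backgrounds, comprising HepG2.2.15, high-envelope HepG2-SML and HLA-A2 HeLa transfected with full-length S, plus antigen-negative counterparts. Record viability as well, since HepG2-SML can be killed with only weak IFN-γ release. Then qualify each target epitope by epitope, accepting it once any TCR of that specificity responds antigen-specifically. Withdrawal for nonrecognition should require failure on a qualified target. Where none qualifies, list the receptors as unresolved and retest with more antigen and another background.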